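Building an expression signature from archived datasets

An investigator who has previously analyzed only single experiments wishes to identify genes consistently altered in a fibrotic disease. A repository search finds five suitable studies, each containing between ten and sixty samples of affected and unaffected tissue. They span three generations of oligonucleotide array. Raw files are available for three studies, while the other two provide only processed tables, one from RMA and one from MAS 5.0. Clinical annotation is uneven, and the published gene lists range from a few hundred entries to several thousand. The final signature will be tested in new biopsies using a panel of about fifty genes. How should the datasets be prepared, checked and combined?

Analyze each study separately and combine effect sizes, since intensities and published lists are not comparable across platforms.

Run RMA on each raw dataset, keep the processed RMA table, and log2 transform the MAS 5.0 values after flooring low signals. Map probes to current gene identifiers, keeping one probe set per gene. Check for outliers, batch effects, mislabeling and patients shared between studies using PCA, sample correlations and sex markers.

MAS 5.0 and even RMA can leave intensity-dependent skew that mimics modest changes, so inspect each study's M-versus-A plots (log ratio against mean log intensity). If they tilt or bend, subtract per-array lowess curves fitted to about 5,000 probe sets iteratively selected for stable rank across that study. Fitting all genes risks erasing real unbalanced regulation.

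Fit limma models with the available covariates, then pool standardized effects by random-effects meta-analysis for genes measured in at least four studies. Rank aggregation is the fallback if a processed table looks unreliable.

Choose about 45 well-expressed genes with large, consistent effects that survive omitting each study in turn, plus five stable reference genes. Include several pathways, since many hits will reflect cell composition, and fix the scoring rule before testing new biopsies.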